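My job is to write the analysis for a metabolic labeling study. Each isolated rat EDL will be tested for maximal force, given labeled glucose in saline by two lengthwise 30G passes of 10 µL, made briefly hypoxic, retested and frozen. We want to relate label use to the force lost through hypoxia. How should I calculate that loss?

Between my two readings, something gets pushed through the specimen. Where work is done by long cells, injury at one point may silence a cell's full length, so I can't assume a slender instrument has a slight effect. Here the needle probably catches many oblique fibers. A simple before-and-after ratio would charge all of them to hypoxia.

The two passes themselves take about 30% off maximal specific force, with or without the saline. A muscle keeping 65% through hypoxia would thus appear to keep about 45%.

I'll request another tetanus at 100–200 Hz after injection and before hypoxia, since a twitch could hide the drop. That becomes each muscle's denominator. I'll also specify identical passes throughout, and report absolute specific force beside the retained fraction so that the injection's cost stays visible.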